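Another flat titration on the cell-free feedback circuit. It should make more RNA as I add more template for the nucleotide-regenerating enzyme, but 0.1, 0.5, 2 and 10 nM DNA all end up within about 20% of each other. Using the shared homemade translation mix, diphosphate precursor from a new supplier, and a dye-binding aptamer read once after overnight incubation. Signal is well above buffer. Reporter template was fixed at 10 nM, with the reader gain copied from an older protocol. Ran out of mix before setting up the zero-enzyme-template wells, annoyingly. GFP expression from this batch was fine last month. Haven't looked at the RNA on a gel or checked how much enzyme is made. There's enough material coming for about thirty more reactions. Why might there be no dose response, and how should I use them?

My best bet is that the mix already converts your diphosphate to triphosphate, so the enzyme you express is never limiting. Homemade translation mixes usually include nucleoside diphosphate kinase (NDK) deliberately, and it also contaminates protein and ribosome stocks. Check the recipe first, and ask for a version without it. If the recipe includes trigger factor, have that left out too, since this chaperone is not essential for translation and can carry high NDK activity even after repurification. If your precursor is ADP or GDP, the energy regeneration system can also convert it directly.

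Next most likely is that the overnight read hides different rates because every reaction reaches the same plateau, especially as even 0.1 nM template may make ample enzyme. The new precursor could also contain triphosphate, or the detector or dye could be saturated. Signal above buffer doesn't establish that the circuit works, and last month's GFP doesn't show that this enzyme is made.

Before spending any mix, check the gain and dye capacity with a dilution series of aptamer RNA. Then run plain polymerase transcription with the diphosphate replacing its triphosphate, alongside a complete NTP control. Substantial RNA from the diphosphate suggests contamination, so change lots or purify it.

Spend twelve reactions on six conditions in duplicate: zero enzyme template, 10 nM enzyme template, zero template without precursor, zero template with the triphosphate instead, zero template with purified enzyme, and no reporter. Include the dye from the start and read every five minutes. Strong, precursor-dependent signal without enzyme template points to conversion by the mix, provided the precursor tested clean. Signal without precursor means triphosphate carryover or fluorescence background, which the no-reporter wells distinguish. If purified enzyme speeds things up but its template doesn't, check expression.

If template does increase the early rate, use twelve more on duplicates at 0, 0.001, 0.01, 0.1, 1 and 10 nM, keeping six for repeats. If background dominates, put the remaining eighteen towards testing mix without added kinase or trigger factor, and lower precursor concentrations. Should that fail, assay the individual stocks with ATP and precursor, and replace or clean whichever makes triphosphate. Use two stringent affinity passes for tagged proteins and salt and detergent washes for ribosomes. Cleaning can lower translation yield, so recheck GFP and keep some original mix for expression checks.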